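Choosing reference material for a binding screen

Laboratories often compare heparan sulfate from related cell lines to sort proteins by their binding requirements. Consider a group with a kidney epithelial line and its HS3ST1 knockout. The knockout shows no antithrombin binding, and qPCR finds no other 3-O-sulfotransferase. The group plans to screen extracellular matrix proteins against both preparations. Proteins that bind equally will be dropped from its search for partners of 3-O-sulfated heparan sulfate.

This sorting rule works only for structures that differ between the preparations. Antithrombin detects particular 3-O-sulfated motifs, and failure to detect a transcript does not prove that its products are missing. Both checks can therefore be negative while most of the measurable modification remains. A protein that needs a surviving motif would bind both preparations and be wrongly discarded. Such persistence has not been widely surveyed and its source is uncertain, so characterize the actual material before screening.

1. Digest about four million cells of each genotype with protease and add a carbon-13-labeled recovery standard.
2. Purify the heparan sulfate by anion exchange and desalt it.
3. Add carbon-13-labeled oligosaccharide standards representing several 3-O-sulfated motifs.
4. Digest with heparin lyases I and II, and afterward add labeled disaccharide standards.
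5. Derivatize with 2-aminoacridone and measure disaccharides and tetrasaccharides by LC-MS/MS. The tetrasaccharides are essential, because many 3-O-sulfated sites remain in these fragments and escape ordinary compositional analysis.
6. Divide each native peak area by that of its standard and multiply by the amount of standard added.
7. Compare every 3-O-sulfated species, and their sum, between genotypes. Check recovery and look for shifts in N-, 2-O- and 6-O-sulfation, which could also alter binding.

The resulting profile defines what the screen can exclude. Equal binding shows that the lost structures are unnecessary, but leaves retained and unmeasured structures untested. If mass spectrometry is unavailable, label these proteins as not requiring HS3ST1 products and keep them as candidates.

To pursue them, first establish with heparinase that binding depends on heparan sulfate. Then compare matched synthetic oligosaccharides, with and without one 3-O-sulfate, in binding and competition assays. A preference applies to the tested motif and may reflect charge alone. Antithrombin blocking cannot settle the matter, because it misses the same sites as staining. Where binding does fall in the knockout, confirm the effect by rescue with active versus catalytically inactive enzyme.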